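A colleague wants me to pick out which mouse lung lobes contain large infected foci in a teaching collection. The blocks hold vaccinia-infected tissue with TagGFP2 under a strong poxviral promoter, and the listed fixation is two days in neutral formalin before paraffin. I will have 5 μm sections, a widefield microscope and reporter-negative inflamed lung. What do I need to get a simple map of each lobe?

I may need very little, because TagGFP2 expressed this strongly can still glow after such processing. Staining everything would spend a night brightening roughly the same map.

I will melt the wax briefly at about 60°C. If some stays, I can try two 3-minute xylene baths, testing a spare for signal loss. Next come 95% ethanol, 75% ethanol and distilled water, about 3 minutes apiece, and an aqueous DAPI antifade mount. I will skip heat retrieval, which may quench the fluorescence.

With exposure just under saturation and unchanged for the negative lung, real foci should have cellular outlines and stand well above matching control structures. Spots that are both green and red are probably autofluorescence.

Survival is inconsistent from lab to lab, even with high expression, so I will compare one known positive with its immunostained neighbour and switch to antibodies if many cells are missed. With agreement there, I will map the collection unstained and hold back adjacent sections to stain for any lobe that looks faint, empty or uncertain.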